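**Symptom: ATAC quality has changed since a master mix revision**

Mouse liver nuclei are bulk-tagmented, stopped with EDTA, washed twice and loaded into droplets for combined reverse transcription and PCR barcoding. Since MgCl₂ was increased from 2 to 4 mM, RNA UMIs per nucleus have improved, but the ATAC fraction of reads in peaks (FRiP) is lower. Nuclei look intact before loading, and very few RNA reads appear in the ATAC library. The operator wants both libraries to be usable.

An ATAC library records amplifiable fragments whenever they were made, including any made after lysis. Carried-over Tn5 probably resumes cutting when it meets magnesium, and leftover adapters can prime further background. These products are genomic, so low RNA contamination does not exclude them.

**Remedy:** Stay at 4 mM, since going back sacrifices RNA. Before making droplets, supplement the master mix to give these final concentrations:

- Use 1 µM of a decoy DNA duplex that your primers cannot amplify, to capture Tn5.
- Use 0.5 µM of an adapter-complementary oligonucleotide with a blocked 3′ end, to tie up free adapters.

**Verification:** From one liver preparation, run 2 mM alongside 4 mM with neither additive, each separately and both. Downsample to equal depth. FRiP should return to about the 2 mM level, with UMIs matching unsupplemented 4 mM.

**Cautions:** The explanation is largely inferred, and the pair may do no better than either component. Retitrate if Tn5 loading or primer design changes. If barcoded yield drops, test whether the blocker is inhibiting barcoding.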